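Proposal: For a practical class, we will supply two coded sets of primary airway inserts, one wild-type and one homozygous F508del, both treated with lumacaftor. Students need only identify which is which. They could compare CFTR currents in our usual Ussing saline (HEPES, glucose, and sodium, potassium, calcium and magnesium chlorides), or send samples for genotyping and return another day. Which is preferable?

Review: So spare a solution raises the possibility that deprivation will exaggerate a difference between groups. An incomplete diet possibly does this in mouse pups, making maternal separation seem more stressful than it is. Here the bath lacks phosphate, which, together with apical sodium, supports corrected F508del current. Expect that current to read about 2.5-fold low, with wild-type unchanged. Anyone quantifying rescue would need millimolar phosphate.

Your students, however, need only a ranking. Lumacaftor restores just a fraction of normal current even with phosphate, so lowering the mutant's signal widens the gap and cannot reverse it. Use the usual saline, and have them call the set with the larger CFTRinh-172-sensitive current wild-type.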